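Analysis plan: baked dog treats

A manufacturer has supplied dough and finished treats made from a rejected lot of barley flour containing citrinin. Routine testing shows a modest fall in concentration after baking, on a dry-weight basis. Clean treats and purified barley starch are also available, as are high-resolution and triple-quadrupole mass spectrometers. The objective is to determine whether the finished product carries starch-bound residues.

The conventional starting point is to heat the contaminant with methyl glucoside and search for an ester, but citrinin can disappear in that mixture without forming detectable conjugates. We will therefore build our reference from barley starch.

We will dry 200 µg citrinin onto 100 mg starch, heat for 60 minutes at 140 °C, and digest in 2 mL water with 100 µL heat-stable α-amylase for 30 minutes at 95 °C. As the intact ester is scarce, the search will target condensation products that have also shed CO₂, at m/z 369.1544 and 531.2072 within 5 ppm. Each ingredient will also be processed alone. This digest will supply retention times and transitions for 369.

Ground treats (1 g), including clean ones, will receive 4 mL acetate buffer (50 mM, pH 4.9) and 200 µL amylase for the same digestion, followed by 1 mg amyloglucosidase overnight at 55 °C. Cleared digests will be measured by triple quadrupole.

Amounts calibrated against citrinin will be reported as semiquantitative and probably low. The structures remain unconfirmed and their toxicity is unknown.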